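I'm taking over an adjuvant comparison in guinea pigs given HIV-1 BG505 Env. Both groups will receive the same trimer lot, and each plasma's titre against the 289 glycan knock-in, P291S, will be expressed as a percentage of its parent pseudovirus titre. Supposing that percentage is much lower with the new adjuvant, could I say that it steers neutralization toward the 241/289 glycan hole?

Colleagues will ask whether one group simply responds more strongly, but each plasma is normalized to itself. I'm less comfortable assuming that an engineered change does only its advertised job. One stretch of protein can serve several purposes, and altering it charges every loss to the purpose we had in mind. Swapping trypsinogen's leading segment for a new cleavage site can make a good site look poor, possibly because the old segment also helps folding.

My swap is P291S, and its known side effect is blocking antibodies to adjacent C3/V4. An adjuvant favoring those would appear to favor the hole. So I could claim greater P291S sensitivity, but no epitope.

To go further, I'll test both groups against individual 241, 289 and 465 knock-ins, mutants lacking glycan 339, 363 or 392, and changes at 357–360 or 396. Titres under half of parent at 241, with C3/V4 mutants largely tolerated, would support the hole once footprints exclude fusion-peptide antibodies. C3-region and 339/392 losses that spare 241 would support C3/V4. Where both the 241 and C3/V4 mutants matter, I'll score each possible response separately before comparing adjuvants.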